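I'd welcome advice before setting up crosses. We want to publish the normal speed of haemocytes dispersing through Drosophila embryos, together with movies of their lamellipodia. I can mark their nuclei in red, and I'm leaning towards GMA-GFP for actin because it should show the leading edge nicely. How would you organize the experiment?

A clear leading edge won't establish normal movement. GMA-GFP and Utrophin-GFP can change speed in pupal fat body cells despite labelling well, so treat that as a risk for haemocytes. Try LifeAct-GFP first. It can leave fat body speed without detectable change, but needs checking in your cells.

Track nuclei in identically filmed siblings with and without it, averaging within each embryo. Calculate a confidence interval for the speed difference, adding embryos if it is too wide. Keep the reporter if the interval excludes a meaningful bias, and otherwise publish the reporter-free speeds.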